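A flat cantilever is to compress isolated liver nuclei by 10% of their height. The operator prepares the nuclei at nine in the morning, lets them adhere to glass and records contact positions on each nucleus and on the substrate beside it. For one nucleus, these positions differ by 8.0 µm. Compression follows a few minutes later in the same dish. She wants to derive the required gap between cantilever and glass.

The two contact positions mark the top and base, so their difference is the measured height h. Write the height at compression as fh, where f represents any intervening change. Compression by a fraction ε then requires a gap g = (1 − ε)fh.

Had storage at −80 °C in 70% glycerol intervened, f could be roughly two thirds even after dilution, and she would need to remeasure. Here, only minutes pass in one dish, so f = 1. The ordinary calculation holds, giving g = 0.90 × 8.0 = 7.2 µm.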